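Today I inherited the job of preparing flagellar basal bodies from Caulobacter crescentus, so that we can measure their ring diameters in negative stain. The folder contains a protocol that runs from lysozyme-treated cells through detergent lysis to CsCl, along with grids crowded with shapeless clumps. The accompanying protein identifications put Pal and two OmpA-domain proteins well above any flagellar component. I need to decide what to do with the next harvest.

I notice that all three leading proteins bind peptidoglycan. None should pellet on its own, so I suspect that leftover wall is stitching them into those clumps. Successful lysis does not tell me that digestion finished, and extra banding would probably just collect the same mixture.

I want the enzyme to meet the wall after the membranes are gone. I will lyse cold in 1% dodecyl maltoside with nuclease and protease inhibitors, clear at 10,000 × g, and sediment the extract for 40 minutes at 140,000 × g. That pellet will get 0.5 mg/mL lysozyme and 5 mM EDTA in 50 mM Tris pH 7.5, 500 mM NaCl, detergent and inhibitors, for 15 minutes at 37 °C. A second identical spin should recover the basal bodies without the unlinked proteins, ready for CsCl.

I cannot assume that a qualitative finding from one other species transfers to Caulobacter. I will split the harvest between the two sequences, identify the strongest bands, and check that the rings survive before measuring any diameters.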